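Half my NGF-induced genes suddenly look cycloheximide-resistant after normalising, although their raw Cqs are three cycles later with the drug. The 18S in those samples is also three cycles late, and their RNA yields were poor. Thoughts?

Most likely the drug samples simply contain about eightfold less cDNA, since targets and 18S shifted together. Normalising should correct that, so the resistance may be real, but poor yields make it provisional.

If you reverse transcribed equal volumes, low input explains it. If you used equal masses, suspect overestimated concentrations, degradation or inhibitors. Check by fluorometry, assess integrity and run a tenfold cDNA dilution. A shift well under 3.3 cycles suggests PCR inhibition, so clean up the RNA. Then remake cDNA from equal masses and add two stable mRNA references.

If the cells looked sick, repeat with shorter exposure, starting around 10 µg/ml cycloheximide added 15 to 30 minutes before NGF, and confirm the translation block. Include drug alone, because cycloheximide itself raises many early transcripts.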